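A yeast biologist naturally assumes that a brighter reporter means a more active promoter. Yet mating pheromone can raise reporter protein per cell whichever promoter drives it. Nobody knows quite how, but a gene with no specific response can look induced.

Cancer biologists likewise read more resazurin fluorescence as more cells. But in hormone-deprived prostate cultures, anti-androgens appear to make each cell convert more dye, so an inhibitor can seem to promote growth. In both cases, treatment changes the exchange rate between the biology and the signal.

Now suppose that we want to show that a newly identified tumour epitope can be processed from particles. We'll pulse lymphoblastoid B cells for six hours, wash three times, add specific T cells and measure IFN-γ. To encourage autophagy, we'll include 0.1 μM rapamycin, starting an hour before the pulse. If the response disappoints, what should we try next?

Here too, treated cells have to produce our evidence. Processing corresponds to promoter activity or cell number, and T-cell stimulation to making reporter or converting dye. Those readings erred upwards, but analogy can't supply our direction. Limited evidence in these B-cell lines says that rapamycin lowers IFN-γ, even after washing and even with peptide that requires no processing. We might abandon a perfectly good epitope.

Before raising the dose, then, set up four conditions: particles and minimal peptide, each with rapamycin or vehicle. Adjust the antigens to give comparable responses below saturation, and expect the drug to reduce both, however normal viability, uptake and surface MHC-I look. Matching proportional losses point to general suppression, in which case judge the epitope without the drug. Say that rapamycin alters its processing only if particles behave differently from peptide and measured uptake doesn't account for the gap.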